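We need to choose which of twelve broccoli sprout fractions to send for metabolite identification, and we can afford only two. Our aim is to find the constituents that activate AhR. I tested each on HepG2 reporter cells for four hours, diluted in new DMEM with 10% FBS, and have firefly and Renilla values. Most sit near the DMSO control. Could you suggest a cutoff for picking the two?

I would rescreen before setting any cutoff. DMEM can itself push this reporter to a few hundred times its level in saline, even when kept dark. FBS removes anywhere from about a third to almost all of that signal, inconsistently, so a useful fraction could look blank.

Seed cells a day ahead. Aspirate, rinse gently, and add 100 µL of each fraction at a non-toxic, subsaturating dose in warm calcium- and magnesium-free phosphate-buffered saline (PBS). Hold DMSO at 0.1% throughout. Include vehicle and a known agonist, with everything in triplicate, with and without the antagonist CH-223191 at 10 µM. After four hours at 37°C, check attachment and lyse. Divide each firefly/Renilla ratio by the mean vehicle ratio in the same fluid.

Retest the active fractions in pure adult human serum, where background is also low but their order may flip. Spend your budget on fractions that respond reproducibly in the fluid relevant to your question and also induce CYP1A1 mRNA. Treat close scores as ties, since the assay's resolution is not established.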